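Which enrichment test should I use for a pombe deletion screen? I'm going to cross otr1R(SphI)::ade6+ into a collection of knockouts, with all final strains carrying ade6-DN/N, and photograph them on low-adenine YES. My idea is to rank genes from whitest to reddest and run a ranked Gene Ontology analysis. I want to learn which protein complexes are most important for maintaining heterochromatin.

Your ranking will affect the answer more than your choice of test. In an ade6-DN/N background, mutants with no H3K9 methylation are pink, darker than they would be with ade6-m210. Some chaperone mutants look nearly white despite retaining subtelomeric heterochromatin. Sorting by whiteness could thus put other complexes above the core methylation machinery and mislead you about their importance.

Experience differs between labs, so first photograph the parent, an allele-matched clr4∆ reporter strain and a native ade6+ strain on one plate after four days at 30 °C. Provided clr4∆ is clearly pinker than ade6+, make one candidate list of knockouts matching it and another of whiter ones. Failing that, list all pale strains together.

Restreak the candidates and retain those with raised reporter RNA by RT-qPCR. Then measure tlh or cenH transcripts and H3K9me2 at dg and tlh before claiming general heterochromatin loss, because RNAi mutants are pink too.

Drop the whiteness ranking and run Fisher's exact test on each confirmed list, using all scored knockouts as the background and correcting for multiple testing.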